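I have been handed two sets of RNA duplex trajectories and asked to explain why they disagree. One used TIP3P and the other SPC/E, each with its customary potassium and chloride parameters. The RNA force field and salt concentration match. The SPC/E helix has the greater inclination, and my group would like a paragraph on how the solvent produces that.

My instinct is to inspect hydration, but two things changed here. Matching the salt tells me nothing certain about how much is bound. SPC/E's companion K⁺ gathers more in the major groove and on phosphates, making it my leading suspect. I need two more setups, each water carrying the other's ions, with volumes and ion totals unchanged. Then I'll compare inclination and K⁺ contacts within roughly 3.5 Å across all four. Should both move with the ion parameters, my paragraph is about potassium. Precedent is slim, so until then I'll only write "likely."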